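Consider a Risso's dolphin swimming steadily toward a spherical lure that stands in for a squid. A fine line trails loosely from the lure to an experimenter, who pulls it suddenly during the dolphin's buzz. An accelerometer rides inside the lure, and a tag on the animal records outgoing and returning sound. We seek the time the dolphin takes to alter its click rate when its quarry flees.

Let the dolphin's speed be u and the lure's speed away from it be v. Their separation r obeys dr/dt = v − u.

At time a, the tightening line begins to turn the lure, and the sensor responds. However, the centre stays nearly still, and a rotated sphere reflects much as before. The echo therefore keeps its strength and its range slope of −u.

At time b, translation begins and the slope bends. At time c, v equals u and range reaches its minimum. A brisk pull puts c close to b, producing a sharp V.

For a response at time T, the sensor gives T − a = (T − c) + (c − a). The last term mostly reflects the rigging. If both terms are around 100 ms, the estimate doubles. Integrating acceleration cannot reliably locate b, since rotation shifts gravity between axes. Hence we take c from the echoes, as follows.

1. Filter the audio to the species' click band and compute its Hilbert envelope. Plot the segment following each click in decibels, as a column at that click's time and as wide as its interval, with r = sound speed × delay / 2.
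2. Discard gradual or obscured reversals, and set zero at c, the apex of each remaining V.
3. Express stimulus strength as root-mean-square acceleration from a to a + 500 ms, with gravity removed. Selecting sharp turns restricts the conclusion to rapid escapes.
4. Within 500 ms either side of zero, compute the fraction of click-interval changes that are positive in each 50 ms bin.
5. Recompute this for 1,000 random trial pairings, placing zero in one buzz at the other's delay from buzz start. The first bin after zero exceeding this chance level gives the latency.

The derivation assumes that the early motion goes unnoticed, so measure c − a on the actual rig and inspect that stretch for echo changes. Also, because b precedes c, latency can be understated. Report T − b as well when turns are rounded or responses occur at or before zero.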